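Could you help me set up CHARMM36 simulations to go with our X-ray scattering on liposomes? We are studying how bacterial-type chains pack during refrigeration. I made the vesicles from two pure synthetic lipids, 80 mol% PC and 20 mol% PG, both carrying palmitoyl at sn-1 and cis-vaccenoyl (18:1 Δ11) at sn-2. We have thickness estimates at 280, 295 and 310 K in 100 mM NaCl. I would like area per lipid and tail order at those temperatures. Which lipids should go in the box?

Use the two lipids you weighed out, in the same ratio.

A short lipid list needs extra thought when it stands in for a natural extract. Keeping only the dominant chains removes variety and can inflate the saturated fraction, making the model too ordered in the cold. One then restores that fraction, with a lipid lacking saturated chains if necessary, and can compensate for lost variety by replacing 18:1 Δ11 with Δ9. Results with that substitution differ between labs, so you would check it against a full-composition simulation.

Your vesicles, however, contain just two synthetic species. A two-species model leaves nothing out, and 50% saturated chains is the true value. Go ahead in the usual way.

1. Build each leaflet from 80 PC and 20 PG molecules. Confirm that both topologies have the double bond at Δ11, since standard POPC and POPG have it at Δ9.
2. Hydrate the bilayer fully, neutralize the PG with sodium, and add 100 mM NaCl.
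3. Minimize and equilibrate at each of your three temperatures, using semi-isotropic pressure coupling and the recommended CHARMM36 cutoffs.
4. Collect data after the area stops drifting. Run independent microsecond replicates at 280 K, where relaxation is slowest.
5. Divide the lateral box area by 100 to obtain area per lipid. Calculate thickness, chain order parameters and the fraction of trans tail dihedrals, and plot them against temperature.
6. Compare with your scattering, using the same definition of thickness or, preferably, calculated form factors.

If the coldest runs begin to order, check the real vesicles by calorimetry. Ordering could be a property of these lipids or an error of the force field, but it cannot come from omitted chains.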